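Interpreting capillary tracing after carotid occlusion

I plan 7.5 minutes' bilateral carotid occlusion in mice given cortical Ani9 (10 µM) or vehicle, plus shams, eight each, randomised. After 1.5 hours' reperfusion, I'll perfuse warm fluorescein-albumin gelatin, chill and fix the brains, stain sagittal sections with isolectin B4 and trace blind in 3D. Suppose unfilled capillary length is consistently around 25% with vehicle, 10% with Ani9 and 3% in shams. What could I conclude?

Warm fluorescein-albumin gelatin flows into open vessels and sets on chilling, leaving a fluorescent cast. Isolectin B4 outlines the vessel walls whether or not gelatin entered, so lectin-positive segments without fluorescein mark capillaries that were closed or too obstructed to fill.

Could the gelatin simply miss capillaries that were open in life, through early setting, bubbles or low pressure? Your shams measure that failure, and it accounts for no more than about 3% of capillary length. To produce your pattern, poor perfusions would have to be about eight times worse in the vehicle mice and consistently intermediate with Ani9. That is implausible with randomised animals undergoing the same procedure. Segments that resist filling because ischaemia has narrowed or plugged them are part of the effect you want to measure.

You could therefore conclude that 7.5 minutes of bilateral carotid occlusion leaves a substantial capillary perfusion deficit 1.5 hours after reperfusion begins, and that Ani9 prevents much of it in the treated cortex. Unfilled length exceeds the sham level by 22 percentage points with vehicle and 7 with Ani9, so the drug removes roughly two thirds of the deficit. This fits the idea that TMEM16A, which Ani9 inhibits, promotes the constriction behind capillary no-reflow.

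Report unfilled length as a percentage of total traced length, with one value per mouse, and give the Ani9 versus vehicle difference with its confidence interval.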